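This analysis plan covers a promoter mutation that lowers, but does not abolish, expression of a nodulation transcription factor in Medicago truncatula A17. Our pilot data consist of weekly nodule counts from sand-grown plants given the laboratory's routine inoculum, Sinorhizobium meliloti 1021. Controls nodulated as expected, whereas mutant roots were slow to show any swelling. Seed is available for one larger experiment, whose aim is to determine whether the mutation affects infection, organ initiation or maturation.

The seed will be divided between 1021 and the more compatible S. medicae WSM419, applied simultaneously at matched density. Simply enlarging the pilot could reinforce a wrong answer, because an inferior symbiont can shift a weak allele's apparent failure earlier without visibly slowing controls.

The primary analysis will use primordia, white nodules and pink nodules, recorded separately on days 4, 10 and 18. With pots as replicates, we will estimate this contrast and its confidence interval for each outcome and date:

(mutant − wild type with 1021) − (mutant − wild type with WSM419).

Deficits present with both symbionts will be assigned to the allele in sand culture. Those that change will be reported as strain-dependent. A wide interval will leave strain dependence unresolved. We assume no effect size, as precedent is scant.

Secondary outcomes will be curling and GUS-stained threads on day 3, pink proportion and acetylene reduction (nmol ethylene per mg nodule per hour) in week 3, anatomy of pink WSM419 nodules in week 4, and shoot dry mass in week 8.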